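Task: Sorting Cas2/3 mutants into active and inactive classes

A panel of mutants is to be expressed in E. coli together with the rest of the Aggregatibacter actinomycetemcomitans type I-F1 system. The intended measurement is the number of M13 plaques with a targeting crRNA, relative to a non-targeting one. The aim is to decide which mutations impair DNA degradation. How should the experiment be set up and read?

The design has no strain in which Cascade binds its target while Cas2/3 is absent. Such a strain suppresses M13 plaques, through binding that blocks an unknown step of infection. Inactive mutants can therefore pass as active, and the non-targeting crRNA gives no warning because it eliminates binding too.

Move the comparison to a multicopy plasmid target. Efficient interference against it requires the complete system, most likely because Cas2/3 degrades the DNA.

1. Prepare the two controls first. One has Cascade and empty vector, and the other has Cascade and wild-type Cas2/3. Cascade alone markedly reduces transformation, so the first control sets the baseline for every mutant.

2. Give the controls and mutants the same crRNA, host and induction. BL21-AI with 0.1 mM IPTG and 0.2% arabinose is suitable.

3. Prepare non-target pUC19 and a version carrying the fully matched protospacer and PAM. Do not use mismatches at positions 27–32 from the PAM as a shortcut to the baseline. They stop cleavage and preserve affinity in vitro, but they shorten the R-loop and may set the baseline too low.

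4. Transform every strain with each plasmid in triplicate, running the controls alongside the mutants. Plate on selective medium and convert the counts to colonies per microgram.

5. Divide the non-target value by the target value to obtain interference.

6. Compare the controls. The gap between them is all the range you have, and it must clearly exceed the variation among replicates. If it does not, check expression and the consistency of the competent cells, and repeat before scoring.

7. Classify each mutant by its position in the gap. Record those near wild type as active and those clearly between the controls as partly impaired. Record those level with Cascade alone as having no detectable activity, even when their target plates carry far fewer colonies than their non-target plates.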